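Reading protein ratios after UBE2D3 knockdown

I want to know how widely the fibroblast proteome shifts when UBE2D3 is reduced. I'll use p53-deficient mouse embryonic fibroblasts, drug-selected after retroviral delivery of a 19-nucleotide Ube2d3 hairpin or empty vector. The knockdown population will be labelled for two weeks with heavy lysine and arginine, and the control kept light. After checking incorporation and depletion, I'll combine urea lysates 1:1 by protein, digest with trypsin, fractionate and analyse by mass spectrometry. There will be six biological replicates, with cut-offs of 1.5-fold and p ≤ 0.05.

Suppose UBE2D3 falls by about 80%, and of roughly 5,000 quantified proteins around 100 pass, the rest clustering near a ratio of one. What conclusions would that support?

I start from 100 out of 5,000, which is about 2% of the measured proteome, and ask what could make that a misleading measure of breadth.

The hairpin could repress unintended transcripts through its seed sequence, and an empty vector doesn't control for that. Such effects are common but mostly modest, so they could plausibly supply some of the hits, even a prominent one. However, they would generally lengthen the list. To disguise a widespread response, they would have to cancel UBE2D3-dependent changes across hundreds of proteins, which is implausible. That limits what I can say about individual hits while leaving the overall picture intact.

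I also notice that the knockdown is always heavy. Incomplete labelling or conversion of arginine to proline could consistently lower heavy signals. But incorporation is being checked after two weeks of growth, and conversion would have to remove about a third of the signal to take an unchanged protein past the cut-off. A bulk distribution clustered near one argues against distortion on that scale, although I would disregard light-only keratins and serum proteins.

Could mixing equal protein amounts hide a global shift? It would hide a uniform change in protein per cell, but a broad response to losing a ubiquitin-conjugating enzyme should affect proteins unequally and widen the distribution, which would remain visible.

I would conclude that roughly 80% depletion of UBE2D3 is accompanied by a limited, selective change in these fibroblasts, with about 2% of quantified proteins meeting your criteria and most keeping their relative abundance. Residual enzyme and other UBE2D family members may buffer the loss, so complete deletion could do more, and ubiquitination could change without altering abundance. The 100 proteins are candidates for direct or indirect regulation, and I would use a second hairpin or a resistant rescue construct before attributing any particular one to UBE2D3.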